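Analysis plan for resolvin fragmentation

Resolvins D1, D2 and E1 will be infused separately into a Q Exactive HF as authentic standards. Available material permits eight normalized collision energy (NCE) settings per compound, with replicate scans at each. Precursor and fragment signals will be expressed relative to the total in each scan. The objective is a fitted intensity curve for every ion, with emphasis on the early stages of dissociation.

We will place only one setting below NCE 18, using 10, 18, 20, 22, 24, 27, 32 and 40. Mediator spectra on this instrument are often unchanged below about 18, so further low settings would probably be duplicates.

Because that boundary is not established for every compound, 10, 18 and 20 will be acquired first. We will add lower settings only if 10 and 18 differ beyond replicate scatter, and shift the cluster upward if all three agree. Fits will exclude points below the confirmed edge, and predictions will be reported only above it.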